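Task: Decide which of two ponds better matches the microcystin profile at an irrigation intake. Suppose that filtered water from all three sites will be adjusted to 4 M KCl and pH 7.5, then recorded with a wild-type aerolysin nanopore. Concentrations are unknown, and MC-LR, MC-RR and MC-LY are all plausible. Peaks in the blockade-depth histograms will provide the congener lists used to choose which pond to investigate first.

Check the event shapes before comparing sites. Too much MC-LR or MC-LY creates two-level blockades that hamper identification and often persist. For MC-LY, 50 nM is already too much. Running everything neat could therefore make waters with the same congeners look different.

Record each sample, dilute it while maintaining 4 M KCl, and record again at the same voltage. For each run, divide the number of stepped or uncleared events by the total. If that fraction falls, use the lower concentration, and dilute further if two-level events remain. If both runs show single-level events that clear, the neat sample is fine. A low count alone does not indicate overload, and you should not rely on dilution to raise it.

Use 160 mV for samples and standards, since MC-LY events are long and scarce at 100 mV. Prepare references at 50 nM for MC-LR and MC-RR, and at most 25 nM for MC-LY. Count the two MC-RR populations at this voltage as one congener.

Choose the pond only from profiles that have passed the dilution check.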